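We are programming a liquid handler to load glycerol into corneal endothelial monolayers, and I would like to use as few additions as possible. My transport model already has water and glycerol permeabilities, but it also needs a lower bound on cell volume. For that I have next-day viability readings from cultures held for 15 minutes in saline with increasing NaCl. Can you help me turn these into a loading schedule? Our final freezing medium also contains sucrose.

A schedule built straight from those readings could allow more shrinkage than your cells survive in the freezing medium. Apparent tolerance varies with solute, and sucrose can be harder on attached endothelial cells than NaCl at the same nominal osmolality. Switching to sugar alone would not isolate volume either, so establish the bound with both.

Prepare parallel sucrose and NaCl solutions in one buffer, spanning 500 to 4000 mOsm/kg, and verify them on an osmometer. Treat neighbouring wells for 15 minutes, return them to isotonic conditions and allow 24 hours of recovery. Express each after/before viability ratio relative to equally washed isotonic wells.

Choose an osmolality below where the worse curve starts falling, and divide isotonic osmolality by it. If you chose 1200 mOsm/kg with an isotonic value of 300, your model would have to keep osmotically active volume above 25% of normal. Then find the fewest additions that respect that bound.

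The solute difference is not seen consistently across laboratories, so check it in your corneal cultures. Assess swelling and glycerol toxicity separately, and test the finished schedule on cells.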